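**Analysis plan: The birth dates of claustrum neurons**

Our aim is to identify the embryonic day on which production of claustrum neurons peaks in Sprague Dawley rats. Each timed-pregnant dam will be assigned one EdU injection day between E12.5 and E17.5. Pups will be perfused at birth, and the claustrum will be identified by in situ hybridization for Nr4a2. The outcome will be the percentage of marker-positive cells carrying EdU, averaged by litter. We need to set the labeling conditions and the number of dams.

The conventional plan would borrow 50 mg/kg from BrdU work and predict yield from colony averages. It would overestimate our pups, because EdU doses above 25 mg/kg give smaller litters, likely through toxicity.

We will instead inject 25 mg/kg once, which keeps the usual yield estimate reasonable. For the first three dams, we will compare live births with untreated records and stain one pup each, applying fresh click buffer after hybridization. If regions born on the injection day are faint, we will improve detection before reconsidering the dose.

Is this certain to succeed? Not entirely. The dose does largely preserve litters and resolve birth dates in this strain over these days, but our own handling and staining still need checking. Should litters be small despite strong labeling, we will try 10 mg/kg beside vehicle controls, without assuming more pups, and verify countability because detection there is known only anecdotally. If the first litters and their labeling are good, we will order the remaining dams and continue at 25 mg/kg.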